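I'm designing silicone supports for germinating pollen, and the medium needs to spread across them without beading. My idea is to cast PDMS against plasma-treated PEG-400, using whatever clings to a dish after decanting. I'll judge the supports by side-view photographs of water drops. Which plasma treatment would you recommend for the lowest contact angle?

Use about 200 nm of ethylene plasma polymer, with 50 W argon for 10 minutes beforehand and 15 afterward. However, your decanting matters first. Hastily drained PEG thicker than roughly 50 μm fails to skin over fully, so water will bead on the resulting supports.

Weigh each dish empty, add PEG, and leave it facing downward at 35° in a vacuum for one hour. Why this helps is still uncertain, but it does help. Reweigh, and start coating only when the layer is down to 30 μm or less, meaning no more than 3.4 mg/cm².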